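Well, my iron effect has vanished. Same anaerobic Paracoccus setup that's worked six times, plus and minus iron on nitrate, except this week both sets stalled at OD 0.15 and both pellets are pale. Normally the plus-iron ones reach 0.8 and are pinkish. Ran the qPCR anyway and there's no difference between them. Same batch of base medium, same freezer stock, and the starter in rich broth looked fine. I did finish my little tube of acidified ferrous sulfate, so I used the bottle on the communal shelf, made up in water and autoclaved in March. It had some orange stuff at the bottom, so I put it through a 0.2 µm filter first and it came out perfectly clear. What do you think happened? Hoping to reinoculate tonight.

You almost certainly filtered the iron out. Ferrous sulfate in plain water oxidises during autoclaving and storage, forming insoluble ferric oxyhydroxide. That was the orange sediment, and the clear filtrate probably held too little iron to matter. Both sets were therefore starved, which explains the low yield, the pale pellets (few cytochromes) and the matching qPCR.

For tonight, make 10 mM ferrous sulfate heptahydrate by dissolving 28 mg in 10 mL of 10 mM HCl or sulfuric acid. Choose pale blue-green crystals without a brown crust, filter sterilise rather than autoclave, and add your usual final concentration just before inoculating. Ferrous ammonium sulfate hexahydrate works equally well at 39 mg per 10 mL. Use your normal starter, and freeze spare aliquots of the stock.

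If you have any stalled culture left, add fresh iron to one tube anaerobically and leave another alone. Growth and returning colour over the next day would confirm it. For an answer in minutes, compare the filtrate and new stock using ferrozine with ascorbate. In the unlikely event that fresh iron doesn't restore growth, remake the nitrate stock next.

Exclude this week's qPCR as a failed iron addition, and put a warning on that communal bottle.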